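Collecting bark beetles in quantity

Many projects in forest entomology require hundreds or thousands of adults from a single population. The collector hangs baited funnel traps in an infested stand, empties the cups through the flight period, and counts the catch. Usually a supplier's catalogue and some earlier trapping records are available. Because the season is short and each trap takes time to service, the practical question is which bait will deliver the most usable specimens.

Begin with what the local beetles emit. Buying the regional lure seems safe, but pheromone production varies geographically, and an established product may not reflect it. The Atlantic spruce beetle lure contains frontalin, seudenol and spruce terpenes. In New Brunswick, a closer match is MCOL, seudenol and spruce terpenes with no frontalin, and a collector can expect roughly four to ten times the catch from it.

First, find or measure local production profiles and formulate blends to match, even if the best-known component drops out. This step matters most, since no analysis can select a blend that was never offered.

Second, compare the candidates with commercial lures, keeping host terpenes identical. A workable layout is ten randomized complete blocks of twelve-unit funnel traps, at least 15 m apart, in visibly infested mature stands.

Third, total each trap's catch by species and sex. When a collection is lost, discard that date throughout the block so that no lure is penalized.

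Fourth, fit a Poisson mixed model, count ~ lure + (1 | block), and check for overdispersion. Test the lure effect by likelihood ratio, then compare lures with Tukey-adjusted contrasts.

Finally, examine what the winner catches. Traps needed equal the target count divided by catch per trap, calculated for the scarcer sex. With the eastern blend, expect about three males per female, and allow extra traps or seasons if thousands are required. Identify specimens before measuring or genotyping, because eastern larch beetle can be a substantial share. Count predators too, although this blend tends to take far fewer Thanasimus dubius.

Support for the eastern recipe is limited to New Brunswick, so retest it elsewhere. The best western lure and optimal release rates remain unsettled. Frontalin is also not a proven repellent, since the benefit could come from pairing MCOL with seudenol. Running that pair with and without frontalin separates these explanations.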